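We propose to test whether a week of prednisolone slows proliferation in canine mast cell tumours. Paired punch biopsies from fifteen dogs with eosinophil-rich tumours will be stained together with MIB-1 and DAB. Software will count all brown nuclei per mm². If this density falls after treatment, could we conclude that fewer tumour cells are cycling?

**Review:** The endpoint attributes everything carrying one label to one cell type. When other cells share a label, their changes get assigned to the intended population. In flies, reduced sleep after activating supposedly brain-specific neurons probably comes from nerve cord cells caught by the same genetic tool.

Here the additional cells are granulocytes, and steroids can reduce eosinophil numbers. Their departure could therefore mimic or exaggerate an antiproliferative effect.

Granulocytes often stain weakly and nonspecifically in these tumours, inflating even counts per area. Please grade nuclear intensity and make strong nuclei per mm² the endpoint. Start below 70 on a scale from 0 (darkest) to 255, and adjust on inflamed pretreatment slides to exclude granulocytes. This appears to lessen the bias, but confirm any fall with KIT and Ki-67 double labelling before attributing it to tumour cells.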